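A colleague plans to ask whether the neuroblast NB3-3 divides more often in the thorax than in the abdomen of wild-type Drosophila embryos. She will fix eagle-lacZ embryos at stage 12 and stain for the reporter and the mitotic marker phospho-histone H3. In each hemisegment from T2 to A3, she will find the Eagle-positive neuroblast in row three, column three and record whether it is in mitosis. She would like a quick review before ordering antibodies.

The order needs two more antibodies, against Msh and Deadpan. As written, the plan scores NB3-3 in the abdomen and a different stem cell in the thorax. Stage-12 thoracic hemisegments have five Eagle-positive neuroblasts to the abdomen's four, and the extra one holds row three, column three. Thoracic NB3-3 lies one place further from the midline. Any difference in mitotic frequency between those two cells would look like regional control of one cell.

The reporter labels both neighbours, but Msh separates them. She should use Deadpan to tell neuroblasts from their progeny, then set aside NB6-4 and NB7-3 at the rear of each hemisegment. The remaining Eagle-positive, Msh-negative neuroblast is NB3-3 in either region. In the thorax, the Msh-positive extra cell lies immediately medial to it. NB2-4 is also Msh-positive, but lies lateral to NB3-3.

She can test her original rule in T3 and A1 of one embryo. If it picks a cell that is Msh-positive only in T3, it pairs different cells. I recommend going ahead, with mitosis scored in the Msh-negative cell throughout.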